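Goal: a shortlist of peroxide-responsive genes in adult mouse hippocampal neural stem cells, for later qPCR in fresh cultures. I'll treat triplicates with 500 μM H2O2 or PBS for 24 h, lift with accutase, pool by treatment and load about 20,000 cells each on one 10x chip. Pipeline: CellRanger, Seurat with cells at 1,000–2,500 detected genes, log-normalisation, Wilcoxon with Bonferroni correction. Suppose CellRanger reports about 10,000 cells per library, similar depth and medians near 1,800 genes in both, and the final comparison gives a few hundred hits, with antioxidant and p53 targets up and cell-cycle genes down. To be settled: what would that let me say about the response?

I'll follow the RNA from the dish. Cells killed by peroxide may float away, so I'm sampling those still recoverable at 24 hours. Accutase can induce some immediate-early transcripts, but both arms receive it, and it is an unlikely source of a treatment-specific antioxidant and p53 programme. Similar recovery and complexity give no sign that treated RNA was badly degraded.

Next comes the gene-count window. It could distort the comparison if peroxide shifted one population across a boundary, leaving an unrepresentative tail. Here both medians sit near 1,800, in the middle of the window, at similar depth. The 2,500 ceiling will trim some large or cycling cells, perhaps more among controls, but that would tend to soften the cell-cycle decrease. Manufacturing this whole pattern would take strongly unequal filtering, which these figures don't suggest. Comparing retained fractions is an easy confirmation.

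Finally, pooling removes culture identity, so the Wilcoxon values describe cells from two libraries and overstate confidence across cultures, even after Bonferroni correction. That would matter for a definitive gene list, but fresh-culture qPCR supplies the independent test.

I could say that cells surviving 24 hours of 500 μM peroxide show an expression pattern consistent with antioxidant defence, p53 activation and reduced proliferation, and that the hits make a sound shortlist. The cell-cycle decrease may reflect fewer cycling cells as well as repression within cells. I'd choose candidates from each group by fold change and the fraction of cells expressing them, then proceed to qPCR.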